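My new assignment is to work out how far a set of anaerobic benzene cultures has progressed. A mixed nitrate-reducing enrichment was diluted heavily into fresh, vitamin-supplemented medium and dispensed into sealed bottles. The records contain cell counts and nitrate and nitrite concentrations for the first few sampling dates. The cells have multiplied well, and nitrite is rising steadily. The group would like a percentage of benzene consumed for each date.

Before calculating anything, I need to ask what is feeding these cells. Most of the community may be unable to attack benzene, and after heavy dilution those members can grow first on medium additives. They can produce several tenths of a millimolar nitrite, even when the recipe looks too lean. Dividing that by 15, or by 10 with biomass, would invent substantial degradation. Benzene use tends to come later, as nitrite accumulation slows.

That gives me the following order of work.

1. I will report the existing records as nitrate-reducing activity, with probably little or no benzene consumed. This matters more than any later refinement.
2. I will measure benzene by gas chromatography in many replicates, with uninoculated, benzene-free and vitamin-free controls. One bottle can finish before its twin begins.
3. I will measure both anions in those same bottles, then plot nitrite against nitrate consumed and benzene against nitrite. Where the first plot falls below one-for-one, I will check that benzene starts disappearing.
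4. I will sort bottles by degradation stage, since averaging by date would mix active and inactive cultures.
5. I will follow likely degraders, such as Peptococcaceae, by multiplying copy-number-corrected 16S fractions by total counts. A crowded bottle may have degraded nothing.
6. I will check whether benzene-free bottles make similar nitrite, which would point to other donors. Assuming denitrification, electrons accepted are 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). I will compare the excess over those controls with 30 electrons per benzene lost, allowing for biomass.

Could I just subtract the background and then divide? That would probably understate later consumption severalfold, because net nitrite yield during degradation can be far below theory.

The evidence for this pattern is narrow, and vitamins are implicated only by timing. My own controls must establish how large the early phase is.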